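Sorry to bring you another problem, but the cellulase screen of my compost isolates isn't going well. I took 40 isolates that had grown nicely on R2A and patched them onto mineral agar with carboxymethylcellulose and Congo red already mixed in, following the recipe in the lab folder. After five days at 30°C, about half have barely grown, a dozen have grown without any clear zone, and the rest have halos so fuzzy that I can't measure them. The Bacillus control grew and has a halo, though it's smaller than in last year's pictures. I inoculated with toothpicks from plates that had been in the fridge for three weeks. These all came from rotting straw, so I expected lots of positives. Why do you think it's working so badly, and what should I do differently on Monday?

My best bet is that the medium is too lean for isolates used to R2A, with old inocula and Congo red inhibition adding to it. On Monday:

1. Restreak everything, including the Bacillus, on R2A and grow for two or three days.
2. Pour dye-free mineral agar with 0.5% CMC and 0.05% yeast extract. Also try R2A plus CMC, omitting glucose if possible.
3. Spot six fresh isolates per plate, in duplicate, and incubate at 30°C. Stain one set at two days and one at five, since halos blur with time.
4. Measure colonies, flood with 0.1% Congo red for 15 minutes, then destain with 1 M NaCl. Compare halo to colony diameters.

If the control stays weak, check the CMC batch and pH. Expect some real negatives, as many straw dwellers live on their neighbours' sugars.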